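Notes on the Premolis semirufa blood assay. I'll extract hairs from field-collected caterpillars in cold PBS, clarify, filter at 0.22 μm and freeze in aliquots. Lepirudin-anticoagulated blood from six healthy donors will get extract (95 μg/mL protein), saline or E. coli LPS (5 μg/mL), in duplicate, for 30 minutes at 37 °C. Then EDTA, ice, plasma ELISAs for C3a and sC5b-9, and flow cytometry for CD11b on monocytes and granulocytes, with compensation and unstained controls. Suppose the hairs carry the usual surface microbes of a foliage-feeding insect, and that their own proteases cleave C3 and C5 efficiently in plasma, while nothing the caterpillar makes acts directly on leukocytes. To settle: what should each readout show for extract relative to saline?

The lepirudin whole-blood model leaves complement and leukocytes free to interact, and attributing a response is easiest when the stimulus is clean and defined. Yours is a wash of field-collected hairs. Filtration removes bacteria but passes their endotoxin, so I would consider what that could add to each readout.

Appreciable complement activation by LPS generally takes micrograms per millilitre. Against 95 μg/mL of protein, that means contamination of roughly a percent or more by mass, which is unlikely from ordinary surface microbes extracted in the cold. Leukocytes are far more sensitive: around a nanogram per millilitre, roughly ten parts per million of your protein, can raise CD11b within 30 minutes. That much is plausible. However, efficient C5 cleavage should already supply C5a, which brings stored CD11b to the surface within minutes. Endotoxin could therefore enlarge the response, but it would not change its direction.

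The EDTA stop also assumes that cleavage depends on the blood's own cation-dependent convertases. Any serine proteases in the extract will ignore it and could keep making C3a during handling. Ice slows them considerably, so with prompt cold separation and freezing, this should add only modestly to what formed at 37 °C.

You should see all the readouts rise relative to saline. C3a will increase through C3 cleavage, sC5b-9 will increase as C5b recruits C6 through C9, and CD11b will increase on both granulocytes and monocytes. The cells need no direct caterpillar agonist, because C5a provides the link. The complement rises can reasonably be credited to the proteases. If you also want to say how much of the CD11b rise is due to complement, add a C5a receptor antagonist and measure the extract's endotoxin. Compstatin would be a poorer test, since direct C5 cleavage bypasses it.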